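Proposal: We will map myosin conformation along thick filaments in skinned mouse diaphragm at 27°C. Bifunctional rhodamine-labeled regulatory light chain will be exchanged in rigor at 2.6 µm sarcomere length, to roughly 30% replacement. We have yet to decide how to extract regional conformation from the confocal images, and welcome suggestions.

Review: Your probe must reach sites that are unequally enclosed, and enclosed sites tend to be underreported because less reagent arrives. An inward-facing cysteine on a membrane transporter, for instance, can seem only partly sensitive to modification until detergent lets enough reagent in.

Your likely obstacle is filament overlap, whose dimness could pass for a structural difference. In rabbit psoas under these conditions, light chain can be brightest in the P-zone, near the filament center and mostly outside overlap. Accessibility seems to matter more than loosening by cross-bridge strain. Reports conflict, so test this in diaphragm.

Measure the point spread function, and compare blurred models with uniform and zone-specific densities. Collect all four parallel and perpendicular excitation and emission combinations, and take conformation from the intensity-normalized orientation.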